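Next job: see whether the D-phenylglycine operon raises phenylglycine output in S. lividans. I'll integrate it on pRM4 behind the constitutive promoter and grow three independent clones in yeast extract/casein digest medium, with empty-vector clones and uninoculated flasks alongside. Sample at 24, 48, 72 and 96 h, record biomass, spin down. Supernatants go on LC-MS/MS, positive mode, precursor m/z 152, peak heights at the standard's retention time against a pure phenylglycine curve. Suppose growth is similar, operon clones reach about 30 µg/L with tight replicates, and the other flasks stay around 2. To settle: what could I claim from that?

My first thought is whether the medium or host could be supplying the signal. Yeast extract and casein digest contain plenty of small molecules, and m/z 152 is not unique to phenylglycine. But the uninoculated flasks measure the medium's contribution, and the empty-vector clones add the host and plasmid. Both sit near 2 µg/L. Background would have to rise about fifteenfold specifically in three independent operon clones, at similar biomass and at the standard's retention time. That is much less plausible than the pathway making its expected product.

Next I wonder about reading crude supernatants against a pure standard curve. Ion suppression could shift the absolute concentration severalfold, most likely downward. However, similarly grown cultures in the same medium should suppress similarly, so I can't see it creating this difference. Spiking standard into spent medium would tell me how accurate the 30 is.

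Then there is what the peak identifies. D- and L-phenylglycine have the same mass and fragments, and they coelute on an ordinary column. That leaves my question about phenylglycine output intact, but the operon's design alone doesn't establish the product's configuration.

I could claim that introducing the operon raises extracellular phenylglycine in S. lividans under these conditions, to about 30 µg/L by external calibration, against a background of about 2 µg/L. That is roughly fifteen times the control signal, or a net gain of about 28 µg/L. Since empty-vector cultures match uninoculated medium, I would describe the host's own output as undetectable above background, and avoid calling this a fifteenfold rise in its production. I'd report the product as phenylglycine, adding the D only after chiral separation or derivatization.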